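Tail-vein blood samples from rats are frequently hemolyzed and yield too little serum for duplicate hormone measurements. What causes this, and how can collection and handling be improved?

The usual cause of both problems is poor tail blood flow, which leads to squeezing or hard suction that ruptures red cells. Warming the rat is the most useful single change.

- Improve flow with 5 to 10 minutes in a warming box at about 37°C, watching for overheating, or immerse the tail in 40°C water for a minute. Habituation to restraint also reduces vasoconstriction.
- Reduce shear by using a 21- to 23-gauge needle in a lateral vein and letting blood drip into a microtube. Let any alcohol dry first, and avoid milking the tail.
- Separate promptly after 30 minutes of clotting at room temperature, spinning at 2,000 g for 10 minutes. Store serum in aliquots at −80°C.

To locate the damage, spin part of a sample immediately in a heparin tube. Pink plasma implicates collection, whereas clear plasma with pink serum implicates processing.

Expect to recover about 40% of the blood volume as serum, so duplicate 50 µL wells need roughly 300 µL of blood per hormone. Keep weekly collections within about 7.5% of blood volume, around 1.2 mL for a 250 g rat, or your protocol's limit if lower.

Narrow gel separator tubes improve recovery. If volume remains short, consider saphenous or jugular sampling, plasma if the kit accepts it, or a smaller-volume assay.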